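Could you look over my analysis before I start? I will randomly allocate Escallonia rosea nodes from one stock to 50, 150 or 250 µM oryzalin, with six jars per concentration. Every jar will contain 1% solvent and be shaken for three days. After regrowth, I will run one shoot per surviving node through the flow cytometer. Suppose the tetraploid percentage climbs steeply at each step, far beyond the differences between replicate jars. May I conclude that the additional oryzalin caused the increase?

Yes, that conclusion would be sound. Attribution becomes a problem when someone credits the drug with every polyploid recovered, since E. rosea can give a few after shaking in medium with solvent alone. Your claim concerns a rise with concentration. The nodes are randomized, and stock, solvent and shaking are the same throughout, so any doubling unrelated to oryzalin is expected equally in all three groups. It cannot explain a steep climb.

Go ahead with the ordinary dose comparison:

1. Keep regrowth conditions and sampling age the same for all jars.
2. Record survivors, tetraploids and mixoploids for each jar, keeping the two ploidy classes apart.
3. At each concentration, divide the number of tetraploids by the number of shoots tested.
4. Fit a logistic regression against concentration, allowing for variation between jars, and give the differences between doses with confidence intervals.

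Show survival alongside these percentages, as it will affect which dose is most practical. If the climb is as clear as you suppose, report the gain from 50 to 250 µM as an effect of oryzalin.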